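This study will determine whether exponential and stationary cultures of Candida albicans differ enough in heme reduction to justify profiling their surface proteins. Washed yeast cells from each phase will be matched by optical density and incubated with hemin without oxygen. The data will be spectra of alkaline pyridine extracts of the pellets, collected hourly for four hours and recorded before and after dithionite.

Rates will be calculated only from pellets extracted with 10% pyridine in 0.2 M NaOH. The customary 40% reagent produces a ferrous signal that increases over time in extracts of this organism, which could distort the difference between phases and misdirect the protein work. Extraction at 10% keeps the signal reasonably constant.

Reagents will be made on the day without ferricyanide and deoxygenated for 1–2 hours. In an anaerobic chamber, each pellet will spend 1–2 minutes in 600 µL extractant before a full-speed spin. Then 500 µL supernatant will be brought to 20% pyridine with 125 µL phosphate-buffered saline and 375 µL of 40% reagent. A sealed 900 µL portion will be scanned four times within 15 minutes, and again after receiving 10 µL of 0.5 M dithionite in 0.5 M NaOH.

Percent reduced will be 100 times the ratio of A557 before to A557 after dithionite, both corrected for blank and baseline. Each culture will contribute one slope against incubation time, with its own intercept. Profiling will proceed if slopes differ consistently between phases across independent cultures.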